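When the mutagenized Trichoderma reesei strain RutC30 (mating type MAT1-2) is crossed with A2, a MAT1-1 derivative of the wild isolate CBS999.97, only about a quarter of the recovered progeny are MAT1-2. This happens even when every germinating ascospore is picked. Planning on the usual 1:1 segregation therefore delivers only about half the MAT1-2 strains you expect.

**Isn't MAT1-2 favoured among high producers?**

It is enriched, but from a low baseline. MAT1-2 becomes more frequent as protein secretion rises, yet remains a minority even in the top third of producers. A bias within a selected group does not give you the whole-population frequency needed for planning.

**Why is MAT1-2 scarce?**

The cause is unknown. One untested explanation is that RutC30's rearrangements or mutations kill spores carrying linked alleles. Natural differences between the lineages, such as an incompatibility linked to mating type, could also be responsible. Planning from a measured frequency works either way.

**Is my cross affected?**

Pilot any other cross involving a mutagenized or rearranged parent, or divergent isolates, even wild ones with matching karyotypes. Pick every germinating ascospore from a few plates. Type about 100, plus both parents, by PCR or against female-fertile testers of both types. If the 95% binomial interval excludes 50%, plan from your measured fraction. If it includes 50%, budget from its lower limit, because a skew of about ten percentage points can go unnoticed. The pilot detects a skew without identifying its cause.

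**How many progeny should I isolate?**

Start by dividing the number you want by that type's fraction among unselected progeny, then add a sampling margin. For MAT1-2 from RutC30 crossed with A2, use one quarter. Obtaining 40 such strains then takes 160 viable isolates on average, or about 200 for 95% assurance, provided the fraction repeats.

**When is 1:1 the right assumption?**

The skew is established for mating type in RutC30 crossed with A2, and other pairs may be skewed differently or not at all. Practical experience is that CBS999.97's own progeny segregate 1:1, although that isolate carries a rearrangement. Expect 1:1 also from healthy parents that share a karyotype and differ only at the mating-type locus. If you want only MAT1-1 from RutC30 crossed with A2, a 1:1 budget gives a surplus. Otherwise, size your experiment from the whole-population frequency in your actual cross.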